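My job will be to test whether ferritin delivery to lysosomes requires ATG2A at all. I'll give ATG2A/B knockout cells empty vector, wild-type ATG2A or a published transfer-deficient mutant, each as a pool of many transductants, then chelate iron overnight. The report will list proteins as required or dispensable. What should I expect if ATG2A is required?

Clonal quirks would be the usual worry, but these are pools.

A supposedly selective mutant makes me pause, since one change can break two things. A mutation in a bacterial small RNA can sever two target contacts while the experimenter accounts for only one. Likewise, ATG2A transfer mutants may also tether membranes poorly, despite normal expression and localisation, so their failure can overstate the need for transfer.

That error needs a claim about which activity matters, though, and my report makes none. Vector versus wild type answers my question.

I expect poor delivery with vector and recovery with wild type. The mutant may well fail too, and either defect would fit my conclusion. I'll run the rescue as planned and, if wild type restores delivery, list ATG2A as required when its largely redundant paralogue ATG2B is absent.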